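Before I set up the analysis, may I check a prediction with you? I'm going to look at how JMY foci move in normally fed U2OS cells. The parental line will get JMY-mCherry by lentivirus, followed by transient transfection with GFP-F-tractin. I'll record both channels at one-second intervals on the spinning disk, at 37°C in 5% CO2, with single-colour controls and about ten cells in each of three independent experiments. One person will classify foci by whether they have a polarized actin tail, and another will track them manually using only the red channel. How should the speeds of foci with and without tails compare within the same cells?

I start from what a tail means. JMY nucleates actin and activates Arp2/3, so a polarized network beside a focus should push it along, with the tail trailing. I'd roughly expect 0.1–0.5 µm per second, or one to a few pixels per frame, which one-second imaging can follow.

I wonder first about the extra JMY. Lentiviral expression on top of the native protein could outstrip its inhibitors and create more tailed foci, and transfection stress could add some by stimulating autophagy. That limits what I could say about their frequency in untouched, fed cells. To overturn a comparison within cells, though, it would have to produce mostly tails that don't propel anything, and I see little reason to expect that.

Then I consider what else mCherry does. It tolerates acid and proteolysis, so some red spots could be lysosomes holding leftover tag. These would lack tails yet occasionally run along microtubules at around 1 µm per second. Such runs are intermittent, and they would have to occupy a substantial share of all tailless track time to erase the difference. I'd expect some fast outliers, which a far-red lysosome marker could identify if they prove common.

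Could F-tractin create or freeze tails? At high levels it can alter actin organisation, but it binds reversibly, and both classes share the same cytoplasm. At moderate expression it is unlikely to stop propulsion, and the single-colour controls will reveal any bleed-through into the tracking channel.

So I expect foci with polarized tails to move clearly faster, probably severalfold in median speed, with JMY leading and actin behind. Most tailless foci should jiggle in place or drift slowly, with occasional rapid runs. Tailed foci may well be a minority in fed cells, but I would set up the analysis as planned.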